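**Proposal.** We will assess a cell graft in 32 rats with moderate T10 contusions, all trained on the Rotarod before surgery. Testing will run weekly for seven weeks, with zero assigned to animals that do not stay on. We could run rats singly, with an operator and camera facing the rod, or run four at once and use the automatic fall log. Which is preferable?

**Review.** The fall log treats one outcome as proof of incapacity, although success takes more than capacity. Measurements built this way undercount, since whatever misses the additional step joins the true negatives. Immunologists meet this when they screen T cells for proliferation and discard some that kill tumours, possibly because division needs stimulation that killing doesn't.

Your additional step is the rat's cooperation. The evidence is thin, but a third to a half of successfully trained rats may make no effort after contusion. The log would count them as unable, lowering means, widening scatter and potentially hiding a useful graft.

Run them singly, so that you can record whether each trial was attempted before noting its latency. Write the criterion into the proposal: grasping with the forepaws and trying to stay on, which even a paraplegic rat should manage. As this criterion is unvalidated, have two blinded people apply it, one from film.

Specify the analysis too. Genuine attempts count, including zeros. Non-attempts persisting through two rested retries are refusals and stay blank. Report their frequency by group and week, and state whether scoring them as zero changes your conclusion.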